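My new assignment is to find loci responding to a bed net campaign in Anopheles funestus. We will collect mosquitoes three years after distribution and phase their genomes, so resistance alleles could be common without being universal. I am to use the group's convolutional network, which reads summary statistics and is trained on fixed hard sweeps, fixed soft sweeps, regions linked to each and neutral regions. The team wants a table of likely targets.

The alleles I care about most are the ones my training set leaves out. On simulated Anopheles data, this sort of network finds only about one centered partial hard sweep in five. It calls most of them linked and very few soft. A table of hard and soft calls could therefore omit the response to the nets.

Since other groups' results are mixed, I should see what ours does. I will simulate our population's history with centered hard sweeps halted at 0.3, 0.6 and 0.9, a few hundred each, and include completed sweeps and neutral windows for comparison.

Frequent wrong labels will mean adding partial hard, partial soft and both corresponding linked classes, which can roughly quadruple detection of partial hard sweeps. I would need 2,000 simulations per class, partial endpoints from 0.20 to 0.99, our masks and mispolarization rate, and iHS and SAFE summaries.

If held-out detection climbs without appreciably raising false positives or hurting the original five classes, I will build the table from the nine-class network.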